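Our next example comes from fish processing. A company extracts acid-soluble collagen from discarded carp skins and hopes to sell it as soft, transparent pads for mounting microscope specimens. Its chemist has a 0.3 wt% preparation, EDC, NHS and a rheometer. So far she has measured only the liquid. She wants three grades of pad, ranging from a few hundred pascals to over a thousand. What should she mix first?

She should try 22, 50 and 100 mM EDC, always with NHS at one tenth of that concentration, and skip neutralization to avoid cloudy fibrils. Her guide is tilapia collagen, where this window yields roughly 150 to 1,500 Pa and higher doses level off. Starting cautiously at 10 mM leaves an unstable film, while the customary NHS:EDC ratios of 0.5 to 1 spoil the orderly response she needs for grading. Carp may behave differently, so she must measure each storage modulus, at constant salt, before assigning grades.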